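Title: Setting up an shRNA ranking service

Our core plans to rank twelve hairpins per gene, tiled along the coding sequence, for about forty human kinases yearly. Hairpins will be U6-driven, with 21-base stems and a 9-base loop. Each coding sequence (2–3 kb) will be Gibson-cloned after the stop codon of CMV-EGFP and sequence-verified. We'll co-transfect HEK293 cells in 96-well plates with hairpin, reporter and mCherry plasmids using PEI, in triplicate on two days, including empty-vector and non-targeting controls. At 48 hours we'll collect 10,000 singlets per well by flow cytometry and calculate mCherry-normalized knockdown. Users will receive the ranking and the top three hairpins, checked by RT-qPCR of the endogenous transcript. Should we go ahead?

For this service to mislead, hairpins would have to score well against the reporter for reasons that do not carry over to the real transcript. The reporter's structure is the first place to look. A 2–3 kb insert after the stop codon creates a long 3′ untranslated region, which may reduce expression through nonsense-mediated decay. A uniformly dimmer reporter would divide out against its controls. But does sharing a reporter give all twelve hairpins the same test? They are tiled along it, so one cuts just beyond EGFP while another cuts up to 3 kb away. Every cut leaves the cap and the EGFP reading frame intact, and fluorescence falls only once that fragment stops being translated. A distant cut may let translation continue for longer. A long insert also offers more opportunity for folding that hides sites, or for premature polyadenylation that removes downstream sites while preserving EGFP.

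These effects would tend to understate knockdown, especially far from the junction. In the native message, a cut at any of these sites breaks the kinase reading frame, so the penalty need not carry over. I cannot predict its size, but it would confound position with potency. Replicates and mCherry normalization would leave it in place, and RT-qPCR of the top three would never examine a good hairpin wrongly ranked ninth.

The core should go ahead only after splitting each coding sequence into overlapping fragments of about 400–650 bp, each cloned directly after the EGFP stop codon. Each hairpin should be scored on its matching fragment against that fragment's own empty-vector and non-targeting controls, with the finalists checked on the endogenous transcript as planned.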